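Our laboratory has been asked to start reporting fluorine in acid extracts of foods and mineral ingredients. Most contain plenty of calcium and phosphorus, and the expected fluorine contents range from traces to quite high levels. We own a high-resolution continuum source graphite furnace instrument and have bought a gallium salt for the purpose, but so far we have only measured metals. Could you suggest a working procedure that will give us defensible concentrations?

You will be measuring a molecule, GaF, at 211.248 nm, so resist the habit of answering a refractory matrix with more heat. GaF forms well by 1200–1300 °C. Going to 1600 °C can turn negligible calcium interference into a loss of about 20%, probably through competing CaF formation. It can also roughly double phosphate's positive bias. Simple aqueous calibration corrects neither.

Begin each firing by treating a zirconium-coated platform with palladium–zirconium modifier (5 µg palladium) plus 30 µg gallium at 1100 °C. Let it cool before dispensing 6 µL of extract with a second 30 µg of gallium and 20 µg sodium acetate. Use 500 °C for pyrolysis, as losses become serious beyond 700 °C.

Spend most of your development time on vaporization. Take standards and typical extracts through 1000–1600 °C, find the highest response, and adopt a setting just above it, typically 1300 °C. Then measure known fluoride with and without your matrix salts. My estimates have a narrow basis, so repeat that check for more calcium, other modifiers, solids or slurries.

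Look at the spectra as well as the numbers. A gallium line around 211.20 nm tells you there is enough reagent. A thicket of background lines points to phosphate, and least-squares subtraction can fail if your reference phosphate contains fluorine.

Bring extracts to approximately 0.1 mg/L fluoride. This also relieves hydrochloric acid suppression, which approaches a third at 1.5 M. Run frequent blanks for carryover, and expect even pure gallium to contribute a few hundredths of a mg/L.

Unless you have diluted many thousandfold, use a 0.1 mg/L standard addition at matching dilution, within the linear limit of roughly 0.4 mg/L. The diluted concentration is c_added × (A_sample − A_blank)/(A_spiked − A_sample), using integrated absorbances. Additions cannot remove overlap, so dilute again if phosphate remains visible.

Before reporting, compare some samples by fluoride electrode after the same extraction, remembering that it detects only fluoride.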